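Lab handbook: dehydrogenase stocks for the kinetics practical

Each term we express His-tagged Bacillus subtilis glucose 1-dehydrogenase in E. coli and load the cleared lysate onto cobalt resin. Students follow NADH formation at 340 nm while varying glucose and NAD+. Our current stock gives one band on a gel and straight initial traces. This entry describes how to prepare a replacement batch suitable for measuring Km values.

1. **Wash the loaded resin to a steady A280 baseline** with phosphate buffer containing 300 mM NaCl and 5 mM imidazole. This removes host proteins that could produce or consume NADH. An additional alkaline borate wash is needed for human UDP-glucose dehydrogenase, whose nucleotide-sugar site retains inhibitory UDP-4-keto-xylose from E. coli. Our enzyme oxidizes free glucose and lacks that site, so ordinary washing is appropriate.
2. **Elute with 300 mM imidazole and check the fractions by SDS-PAGE.** Pooling only clean fractions makes the protein concentration meaningful.
3. **Dialyze into phosphate buffer at pH 6.5 containing 300 mM NaCl.** This removes imidazole and avoids the alkaline conditions in which the enzyme tends to dissociate.
4. **Measure A280 and assay two enzyme dilutions alongside a glucose-free blank.** Rates should scale with enzyme concentration, showing that the assay is within range.
5. **Vary each substrate with the other near saturation.** Fit initial rates to v = Vmax[S] / (Km + [S]), and record the constants so that instructors can check class results.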